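Can a buffer do more than hold the pH? Consider KPC-2, an enzyme that destroys antibiotics. Phosphate competes weakly with its substrate, probably by sitting in the binding pocket. At ordinary buffer concentrations, that makes the enzyme look several times less efficient, although the curves still fit beautifully. A slight interaction matters when there is enough material to multiply it.

Now let's turn to the heart.

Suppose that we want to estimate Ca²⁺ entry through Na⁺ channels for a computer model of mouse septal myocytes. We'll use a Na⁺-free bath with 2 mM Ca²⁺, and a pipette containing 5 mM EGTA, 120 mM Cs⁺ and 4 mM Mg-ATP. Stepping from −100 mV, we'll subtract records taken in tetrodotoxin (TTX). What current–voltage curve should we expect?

Like the phosphate, caesium is present in bulk for a housekeeping job, blocking K⁺ channels, so any small dealings with our protein will be magnified. What those dealings are, the enzyme cannot tell us. It happens that Cs⁺ slightly permeates Na⁺ channels, flowing out while Ca²⁺ flows in. Because TTX blocks both movements, both appear in the difference trace.

Expect a respectable-looking curve whose inward current is too small, and which reverses at a negative voltage, around −20 mV. Our model would admit too little calcium. Built from apical cells, where the masking can be complete, it might admit none.

Dilution helps with phosphate, but here we want the second charge carrier gone, and K⁺ permeates too. Fill the pipette with 150 mM N-methyl-D-glucamine, an impermeant cation, plus 4 mM Mg-ATP and 5 mM EGTA, titrated to pH 7.3 with HCl. Step from −90 to −25 mV, repeat in at least 10 µM TTX, and give the model that difference curve.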